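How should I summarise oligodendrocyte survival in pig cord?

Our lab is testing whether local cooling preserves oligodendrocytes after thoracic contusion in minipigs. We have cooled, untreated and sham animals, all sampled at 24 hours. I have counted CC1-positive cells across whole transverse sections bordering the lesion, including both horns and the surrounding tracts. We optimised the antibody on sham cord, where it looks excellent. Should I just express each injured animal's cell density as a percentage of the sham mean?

Best answer: First split the counts into grey and white matter, and confirm what you counted in the grey. In mice, grey matter neurons near a contusion can become CC1-positive by 24 hours, even while the antibody behaves normally in shams and injured white matter. If that happens in your pigs, neurons will inflate the survival figure. If cooling alters that labelling, the treatment effect will be distorted too. Optimising on sham cord cannot expose this.

The mouse evidence is slight and may not carry over to pigs, so check directly. Stain neighbouring sections for CC1, NeuN and SOX10, and measure the fraction of CC1-positive grey matter cells that carry NeuN in each group. Watch for big cell bodies with big, pale nuclei as well, because damaged neurons may lose NeuN staining.

Then recount the grey matter, requiring nuclear SOX10 alongside CC1. Calculate density per animal at matched distances from the epicenter, and normalise to shams scored the same way. If you cannot restain, limit your survival claim to white matter and say that the grey matter counts may include neurons.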